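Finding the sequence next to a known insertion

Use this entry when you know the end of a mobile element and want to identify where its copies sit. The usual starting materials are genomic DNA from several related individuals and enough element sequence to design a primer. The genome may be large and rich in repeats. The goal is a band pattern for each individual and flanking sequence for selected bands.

Most people reach for adapter ligation or nested PCR, expecting degenerate primers to amplify everything. That extra work is usually avoidable, probably because background requires two inefficient priming events and a junction only one.

1. Put one shared tail on an outward-facing specific primer and on a walker containing ten degenerate bases and a 3' six-base palindrome. Degeneracy keeps each variant scarce.
2. Mix 30–40 ng DNA, 0.2 µM specific primer and 0.4 µM walker. Use Taq, since proofreading can erode the palindrome.
3. Run 20 cycles annealing and extending at 72°C to enrich flanks linearly.
4. **Allow one to three cycles annealing at 55–65°C, and never exceed five.** This setting matters most, because further cycles accumulate walker-only products.
5. Dilute 25-fold and run 26 two-step cycles at 72°C with 0.4 µM tail primer, which roughly preserves the junctions' advantage.
6. Process single-primer controls alongside. If only the pair gives bands, treat them as junctions. Faint smears are normal.
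7. Clone before sequencing, because both ends match. Validation covers only one maize transposon family, so check that element sequence continues past the primer into the flank.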